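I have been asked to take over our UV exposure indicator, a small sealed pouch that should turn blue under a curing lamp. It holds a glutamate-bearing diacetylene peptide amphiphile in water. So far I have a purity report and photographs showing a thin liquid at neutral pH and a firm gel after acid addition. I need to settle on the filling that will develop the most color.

Most people would try the gel first, expecting better alignment. But suppressing charge can reduce polymerization, apparently because the reaction needs one particular packing, and the liquid may already contain suitable fibers.

I'll start at pH 7, at 5 mM without added salt, and bracket it with pH 5 and 9. I'll record spectra over 30 seconds to an hour of irradiation, integrate from 400 to 700 nm, and refine around the largest signal, however runny that sample is. Neutral pH is only a thinly supported starting point, so the spectra decide.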